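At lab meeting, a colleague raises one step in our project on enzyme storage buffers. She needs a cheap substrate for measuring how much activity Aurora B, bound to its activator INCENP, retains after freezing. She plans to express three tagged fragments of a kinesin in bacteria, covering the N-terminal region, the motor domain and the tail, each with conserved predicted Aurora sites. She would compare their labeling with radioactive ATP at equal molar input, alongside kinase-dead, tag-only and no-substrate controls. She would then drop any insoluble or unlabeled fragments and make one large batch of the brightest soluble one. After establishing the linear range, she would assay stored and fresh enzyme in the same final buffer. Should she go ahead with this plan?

The substrate has a modest job, which is to give a signal proportional to the amount of active kinase. Bacterial fragments serve that purpose when the kinase recognizes local sequence without needing prior modification or an intact partner protein. From general knowledge of Aurora B, it recognizes short basic motifs, needs no priming phosphate and phosphorylates several kinesins. Its activator is already supplied.

Fragmentation could expose sites that are never used in cells, and the brightest fragment might merely contain the most sites. That would undermine a map of physiological phosphorylation, but no such claim is intended. An artificial site can report surviving activity perfectly well, and discarding an insoluble or unlabeled fragment loses nothing the project needs.

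The label could instead come from a contaminating kinase, or sit on the tag, Aurora B or INCENP. The kinase-dead, tag-only and no-substrate reactions address those alternatives. The motor domain raises a more particular possibility, because it may hydrolyze ATP and compete for the supply. However, kinesins generally turn over ATP slowly without microtubules, and serious depletion would show up as weak labeling or early curvature when the linear range is established.

The storage comparison could also mislead if carried-over glycerol or salt altered the reaction, or if substrate exhaustion made damaged enzyme look as good as fresh. Matching the final buffer removes the former problem, and working in the linear range removes the latter. One large batch also keeps substrate quality common to all conditions.

Finally, freezing might separate INCENP from the kinase without destroying the catalytic domain. The assay would not distinguish that from unfolding, but either is a real loss of usable activity, which is the quantity being sought.

None of these objections survives the stated purpose and controls. It remains possible that no fragment will be both soluble and well labeled, but the screen reveals that before any large preparation is made. The plan is very likely to give a sound comparison of storage buffers, and she should go ahead as proposed.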